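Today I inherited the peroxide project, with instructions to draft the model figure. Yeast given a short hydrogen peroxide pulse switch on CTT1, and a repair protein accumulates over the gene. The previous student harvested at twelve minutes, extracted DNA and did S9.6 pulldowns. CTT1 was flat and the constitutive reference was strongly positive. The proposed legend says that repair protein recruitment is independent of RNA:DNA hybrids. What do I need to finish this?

The word "independent" rests entirely on a negative result from unfixed DNA. At a gene induced this abruptly, S9.6 pulldown can come up empty despite hybrids being present in the cell, most likely because they come apart during preparation. The reference tells me that the antibody works, but says nothing about survival at CTT1. More replicates would share the same weakness.

So the figure waits for R-ChIP. I will grow cells expressing FLAG-tagged RNase H1 beside an empty-vector strain, each with and without peroxide. Above all, I must crosslink while they are still in warm medium, using 1% formaldehyde for ten minutes. Then I can quench, break the cells, sonicate, recover the tagged enzyme and measure its associated DNA by qPCR.

I will believe a peroxide-dependent gain only if it clears both intergenic background and the treated empty vector, since strong transcription alone can inflate ChIP recovery.

I don't know that this approach does better for oxidative stress genes, and it measures enzyme occupancy. I'll therefore also ask whether repair protein recruitment increases in a hybrid-accumulating THO mutant and decreases with RNase H1 overexpression.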